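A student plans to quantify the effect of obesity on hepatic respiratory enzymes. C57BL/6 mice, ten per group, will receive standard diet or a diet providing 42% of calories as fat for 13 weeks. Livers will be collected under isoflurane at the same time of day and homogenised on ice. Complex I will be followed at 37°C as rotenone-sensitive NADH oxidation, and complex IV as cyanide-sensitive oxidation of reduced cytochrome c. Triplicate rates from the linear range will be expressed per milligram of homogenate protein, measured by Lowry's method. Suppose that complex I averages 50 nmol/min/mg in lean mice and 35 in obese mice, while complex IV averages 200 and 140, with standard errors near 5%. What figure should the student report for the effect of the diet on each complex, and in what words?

Complex I falls by 15 out of 50 and complex IV by 60 out of 200, so each is 30% lower. Standard errors near 5% on each mean give a 95% confidence interval of roughly 20–40% for the reduction.

Could the obese livers simply contain fewer mitochondria per milligram of protein? They could, and the matching falls would fit that. However, the liver would still have 30% less of each activity per milligram, whether through fewer mitochondria, fewer complexes in each or slower enzymes. Mitochondrial content is a possible explanation for the effect, and it would change the answer only if the claim concerned activity per mitochondrion or per enzyme molecule. The student is measuring the tissue's capacity, so naming the denominator is enough.

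The report should read: "After 13 weeks of high-fat feeding, hepatic complex I and complex IV activities per milligram of homogenate protein were each about 30% lower than in lean controls (35 versus 50, and 140 versus 200 nmol/min/mg, respectively)."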